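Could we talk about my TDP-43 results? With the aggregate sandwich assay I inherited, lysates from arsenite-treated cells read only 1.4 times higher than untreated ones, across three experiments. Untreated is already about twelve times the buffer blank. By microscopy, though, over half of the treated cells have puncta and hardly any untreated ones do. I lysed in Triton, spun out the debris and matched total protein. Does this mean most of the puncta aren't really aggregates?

No, you can't conclude that yet. Most likely you spun the aggregates out with the debris. Arsenite makes TDP-43 largely or partly Triton-insoluble, so your supernatant may be missing the material you wanted to measure.

The high untreated signal suggests a second problem, which is that the assay may also see normal TDP-43. It self-associates and binds along RNA, giving multiple epitopes without being aggregated. Check whether your assay uses the same antibody on both sides, since that excludes monomers but still counts native oligomers. The third possibility is that the puncta are reversible condensates, such as stress granules or nuclear bodies, that dissolve on lysis.

I'd start by fractionating treated and untreated cells. Lyse on ice in your Triton buffer with protease and phosphatase inhibitors, 2 mM magnesium chloride and about 100 U/mL Benzonase, leaving out EDTA. Save some whole lysate, then spin at 20,000 g for 30 minutes at 4 °C. Wash the pellet and split it. Sonicate half into assay buffer for the sandwich, and dissolve half in 8 M urea or 2% SDS for a western. Keep the denatured half out of the sandwich, since it needs intact aggregates. Run whole lysate and supernatant alongside, loading by cell equivalents because pellet protein can change with treatment.

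If the treated pellet rises in both assays, the spin was the problem, and you can use sonicated pellets from now on. If it rises only on the western, the sandwich is missing those aggregates, so use the blot or a filter trap. To check the baseline, dilute untreated supernatant serially, with and without nuclease. A drop with nuclease points to RNA bridging, while a flat series suggests saturation. Signal that persists after TDP-43 knockdown is probably nonspecific. If it survives nuclease but falls with knockdown, suspect native oligomers. A detector against an epitope exposed only by unfolding might then help, though it can also bind unfolded monomers. Test it on treated and untreated lysates, since recombinant aggregates alone can favour the wrong pair.

If the pellet doesn't change, extract live cells with 0.2% Triton for a minute or two before fixing, and separately try a three-hour arsenite washout. Puncta that vanish are probably condensates, whereas persistent ones that stain for phospho-S409/410 are much more convincing as aggregates. Adding a G3BP1 co-stain will show which are stress granules.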